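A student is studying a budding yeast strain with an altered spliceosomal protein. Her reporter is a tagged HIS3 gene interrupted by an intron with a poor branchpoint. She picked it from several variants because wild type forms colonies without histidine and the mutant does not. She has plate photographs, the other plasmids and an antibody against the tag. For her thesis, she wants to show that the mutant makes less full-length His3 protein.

**1. What is the usual approach, and what is its flaw?**

Most people would blot the construct with the best plate contrast. However, cells can grow on less enzyme than a blot detects. A reporter that starves the mutant may barely splice in wild type, leaving both lanes nearly empty and understating the defect.

**2. How should she choose instead?**

She should test variants ranging from efficient to weak in both strains, by growth, RT–PCR and immunoblot. She keeps the weak one for plates. For gels and blots, she takes an intermediate one whose product is well above background in wild type and clearly reduced in the mutant, even if both strains grow with it. Showing the whole series connects the readouts. One construct suffices if her original already gives a clear wild-type band.

**3. What would two empty lanes mean?**

If an efficient construct run alongside gives a good band and the weak reporter is expressed, the comparison is below the detection limit. She needs a stronger reporter before doubting the plates or calling the strains equal.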